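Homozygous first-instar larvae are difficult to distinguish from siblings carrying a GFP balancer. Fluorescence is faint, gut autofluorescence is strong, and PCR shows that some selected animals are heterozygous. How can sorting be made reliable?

The most dependable fix is to rebalance over a brighter marker outside the gut, such as Dfd-GMR-YFP, which labels the head from late embryogenesis. Alternatively, use a twi-GAL4, UAS-GFP balancer and sort dechorionated embryos.

With your current stock, collect eggs for two hours and let them hatch on agar without yeast, since food causes much of the gut glow. Rinse the larvae, immobilise them on a chilled plate and view them through a long-pass GFP filter, which shows autofluorescence as yellowish against true green. Keep known heterozygotes and non-GFP larvae alongside.

Recheck your selected negatives after 24 hours, when GFP is stronger, and validate by single-larva PCR on about 30. If truly nonfluorescent animals still type as heterozygous, check the stock for balancer breakdown or contamination.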